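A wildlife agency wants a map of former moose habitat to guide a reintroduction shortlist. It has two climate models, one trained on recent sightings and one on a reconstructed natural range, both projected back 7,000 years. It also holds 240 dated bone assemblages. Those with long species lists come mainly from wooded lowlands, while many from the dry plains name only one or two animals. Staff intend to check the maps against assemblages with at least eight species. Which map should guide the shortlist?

The long lists cluster in wooded lowlands, which both models probably rate suitable even where no moose bones turned up.

**1. What will the eight-species rule probably do?**

It will discard easy true negatives on the plains, along with missed presences. Sensitivity (the share of presences predicted suitable) and precision can rise while specificity (the share of absences predicted unsuitable) and AUC fall. TSS, sensitivity plus specificity minus one, falls if the loss exceeds the gain. Evidence for this pattern is limited, so compare the share of poor and rich sites predicted suitable, separately for presences and absences.

**2. How should the maps be compared?**

Fix thresholds on modern data. Score every assemblage, then raise the minimum one species at a time, reporting counts and prevalence and stopping if either class becomes scarce. Compare models only within a cutoff.

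**3. Which map should the agency use?**

It should use one that leads consistently, favouring sensitivity because fossil absences remain uncertain. Check modern fit, fossil TSS and AUC for overprediction, and confirm that the reconstructed range did not use these bones. If rankings flip, carry both maps forward.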